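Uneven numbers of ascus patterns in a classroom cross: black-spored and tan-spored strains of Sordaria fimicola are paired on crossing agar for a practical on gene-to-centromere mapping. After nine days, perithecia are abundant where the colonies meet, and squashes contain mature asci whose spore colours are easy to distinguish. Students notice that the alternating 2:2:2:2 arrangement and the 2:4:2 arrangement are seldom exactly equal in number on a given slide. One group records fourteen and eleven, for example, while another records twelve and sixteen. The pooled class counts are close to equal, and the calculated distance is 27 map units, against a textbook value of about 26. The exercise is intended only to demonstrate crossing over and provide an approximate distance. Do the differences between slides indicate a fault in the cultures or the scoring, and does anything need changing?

No, the differences are ordinary sampling variation, and nothing needs changing.

The 2:2:2:2 and 2:4:2 arrangements both result from crossing over between the gene and its centromere. Which one appears depends on how the chromatids happen to orient at the second meiotic division, so they are equally likely, like heads and tails. With 25 to 28 such asci, splits of fourteen to eleven or twelve to sixteen are entirely expected. Even with a total of 28, an exact tie occurs only about 15% of the time.

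The balance between them also has no effect on the map distance, because both count as second-division segregation. The distance is half the percentage of scored asci showing either pattern, since only two of the four chromatids take part in a crossover. Your 27 map units agrees well with the textbook 26, and the nearly equal pooled counts are just what sound cultures and scoring should give.

Since the students noticed it themselves, you could have each group toss a coin 25 times and then pool the results. They will see the same uneven splits settle towards equality, which shows why the class data are combined.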